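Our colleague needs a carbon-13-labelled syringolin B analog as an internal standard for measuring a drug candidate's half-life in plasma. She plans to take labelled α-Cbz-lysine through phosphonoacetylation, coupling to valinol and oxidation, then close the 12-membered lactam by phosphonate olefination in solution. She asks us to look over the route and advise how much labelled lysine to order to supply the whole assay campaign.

How well these Cbz-protected lactams close depends strongly on what the lysine ε-nitrogen carries. With the plain NH in her route, expect 20–60%. With 2,4-dimethoxybenzyl (Dmb) there, expect roughly 80–90%. Her order should therefore follow a revised route.

Before phosphonoacetylation, she should treat the lysine with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol at 40 °C overnight, settling the reductant charge on unlabelled material. After ring closure, 9:1 TFA/thioanisole at 50 °C for 4 hours removes both Dmb and Cbz.

She might be tempted to put Dmb on the cheap valinol and spare the labelled material a step. That would place it on the amide beside the aldehyde, where it stops closure altogether in a phenylalaninol-derived precursor. Hers might behave likewise, wasting all the label.

The lysine required, in moles, is the standard required divided by the product of all fractional step yields. We recommend rehearsing the ε-Dmb route unlabelled, budgeting 0.8 for closure, and ordering once the other yields are in hand.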